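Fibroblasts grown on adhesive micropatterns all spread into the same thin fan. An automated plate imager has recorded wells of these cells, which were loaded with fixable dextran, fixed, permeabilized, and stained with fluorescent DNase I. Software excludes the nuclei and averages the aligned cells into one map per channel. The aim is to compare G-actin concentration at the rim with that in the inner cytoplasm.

Regional staining is D = M + B, where M comes from monomer and B from pointed ends and mitochondria. Dividing by dextran, V, gives R = M/V + B/V, so a bias survives.

Detergent-extracting sister wells alive in cytoskeleton-stabilizing buffer, then fixing, removes M. With identical staining and imaging, each region's f = mean extracted D / mean fixed-first D therefore estimates B/D.

Hence M/V ≈ R × (1 − f). Higher f in the mitochondria-rich interior means that R probably understates rim enrichment. Report R and f too, because this unvalidated correction assumes complete monomer removal and unchanged B.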